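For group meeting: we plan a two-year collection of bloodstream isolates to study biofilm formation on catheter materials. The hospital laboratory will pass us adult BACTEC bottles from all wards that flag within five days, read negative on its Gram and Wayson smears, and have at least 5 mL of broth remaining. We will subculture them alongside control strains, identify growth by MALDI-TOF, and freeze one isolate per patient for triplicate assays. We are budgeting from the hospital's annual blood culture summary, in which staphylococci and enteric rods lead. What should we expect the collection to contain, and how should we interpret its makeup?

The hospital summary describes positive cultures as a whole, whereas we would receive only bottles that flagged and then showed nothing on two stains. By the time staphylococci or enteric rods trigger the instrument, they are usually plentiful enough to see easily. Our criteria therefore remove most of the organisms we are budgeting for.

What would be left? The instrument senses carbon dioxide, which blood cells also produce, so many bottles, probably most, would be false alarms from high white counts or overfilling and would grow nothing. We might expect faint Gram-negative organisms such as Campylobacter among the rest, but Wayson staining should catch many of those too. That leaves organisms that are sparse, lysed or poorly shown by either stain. Before naming species, is there a record of what such bottles really grow? The hospital should hold one, since it logs both smears and the final identification. That matters because staining properties alone would not predict the answer, which has been observed experimentally. The likeliest group turns out to be yeasts, mainly Candida albicans, at something like half of the isolates. Gram-positive cocci tend to come next, with very few coagulase-negative staphylococci. Yeasts stain well, so it may be that their sparse or clumped cells simply miss the sampled drop, but this remains a suggestion.

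We should set aside the annual summary and cost the project as a small collection in which Candida predominates. Support for that share is slim, so we will request a year of the laboratory's internal double-negative records, counted by organism, before ordering materials. Whatever proportions we obtain will describe organisms that escape two stains, and cannot be read as the hospital's epidemiology or as affinity for catheters.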